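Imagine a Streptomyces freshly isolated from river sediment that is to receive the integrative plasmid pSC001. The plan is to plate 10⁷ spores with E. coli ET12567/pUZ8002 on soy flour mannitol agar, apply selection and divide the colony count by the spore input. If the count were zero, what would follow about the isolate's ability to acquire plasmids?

A true colony requires a spore to receive the plasmid, integrate it and grow under selection. All of this happens on a particular agar, a, with a particular donor, d. Call the overall probability p(a,d). For N spores and B background colonies:

Expected count = N × p(a,d) + B.

A zero from 10⁷ spores therefore limits p to a few per ten million or less, for that pairing alone. Extending the conclusion to the strain assumes that a and d hardly matter.

For Streptomyces sp. MC1 with pSC001, both matter. Recovery is nil on soy flour mannitol, although the strain grows there, and positive on casein starch agar. On casein starch, p is typically 10 to 30 times larger with S17-1 than with ET12567/pUZ8002. These values don't fix p for the river isolate, so all four pairings need measuring.

Hold N constant using one spore batch, with 10⁷ donor cells per plate. Check that B is zero using plasmid-free donors, and verify colonies by PCR of both integration junctions. Estimate each p as verified colonies divided by N. Use the planned pairing if it provides enough clones, and otherwise take the largest p.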